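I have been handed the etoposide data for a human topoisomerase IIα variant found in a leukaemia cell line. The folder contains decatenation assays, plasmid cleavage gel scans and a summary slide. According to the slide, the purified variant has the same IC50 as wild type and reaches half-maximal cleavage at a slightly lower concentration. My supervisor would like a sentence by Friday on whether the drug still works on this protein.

I should go back to the scans and compare how much cleavage etoposide adds at saturation for each protein. The slide cannot tell me that. Its cleavage midpoint, CC50, is measured against each protein's own ceiling, so it could drop even if the variant barely breaks DNA. The IC50 is no reassurance either, since decatenation could be blocked with few complexes trapped.

First I need to see that enzyme and plasmid concentrations were matched, that both titrations level off, and that the variant works properly without drug. Otherwise I might blame the substitution for a tired preparation.

Then I will quantify linear plasmid as a percentage of input DNA. Etoposide also produces nicks, so I will analyse that band separately. I must not let the software stretch each curve to 100%, because that would remove the very thing I am looking for.

My fit will be cleavage = baseline + A × c^h / (CC50^h + c^h), with c for etoposide concentration and h for the Hill slope. Each protein gets its own no-drug baseline, leaving A as the net maximum. The number I most want is A(variant)/A(wild type), with its spread across replicates. If A is tiny, that attractive CC50 may be mostly noise.

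If height and potency both hold up, I can write "sensitive". A much higher CC50, or a plateau down about fivefold or more, would support biochemical resistance. There is no validated cutoff, so I will describe a milder fall as partial. If the scans are unusable, Friday's sentence is that potency is retained and the classification is undetermined.

The mathematics holds for human enzymes, but the few precedents are bacterial, so I cannot say how likely this is here. I will suggest testing cells that differ only in this substitution, bearing in mind that sensitive topoisomerase IIβ could hide an effect.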